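Anyone studying nerve secretion might expect a stronger stimulus to give a clearer test. With lidocaine, the reverse holds. Peptide release from mouse nerves requires the channels TRPA1 and TRPV1 at 10 mM, but tripling the dose recruits a bypass, partly fed by internal calcium, and the channels appear unnecessary.

Raising the dose can also be fruitless in stem cell culture. Certain inhibitors of interferon signalling restrict expansion in polyvinyl alcohol medium, yet fail in albumin medium even at higher concentrations. Cytokines may compensate, although drug binding by albumin remains possible. In both examples, the test conditions determine whether a dependence is visible.

Exercise.

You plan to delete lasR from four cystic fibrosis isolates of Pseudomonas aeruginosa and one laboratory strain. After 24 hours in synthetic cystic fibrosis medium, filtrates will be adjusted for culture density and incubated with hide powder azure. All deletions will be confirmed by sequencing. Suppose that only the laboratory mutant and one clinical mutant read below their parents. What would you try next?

Solution. One contributor has been removed, but the assay accepts contributions from any source. Where an alternative sustains the output, the missing contributor is undervalued. Hide powder may resemble the high lidocaine dose in admitting such an alternative, here proteases outside LasR control. This explanation is untested, but the failure is real: hide can miss protease loss in clinical lasR mutants even when it detects it in the laboratory pair. You could wrongly report three backgrounds as LasR-independent.

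Unlike the stem cell worker, you can keep your medium. Retest the filtrates on casein and elastin, and base the call on those. For casein, place 30 µL on a 6 mm disk on skim milk agar for 16 hours at 37°C. For elastin, shake 100 µL with 10 mg of Elastin-Congo Red in 900 µL of 100 mM Tris, 1 mM CaCl₂, pH 7.5, for 6–18 hours at 37°C. Centrifuge, read A495, and convert both results to relative activity using parental dilutions.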